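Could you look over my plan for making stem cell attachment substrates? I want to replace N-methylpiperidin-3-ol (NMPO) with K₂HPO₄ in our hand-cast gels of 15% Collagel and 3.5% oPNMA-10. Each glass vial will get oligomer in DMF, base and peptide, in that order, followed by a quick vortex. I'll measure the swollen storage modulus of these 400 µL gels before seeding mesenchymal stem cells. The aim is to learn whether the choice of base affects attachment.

The modulus you record comes from a network that starts forming as peptide meets oligomer, and it reflects your handling as well as your ingredients. Your sequence suits NMPO, but with K₂HPO₄ it yields softer gels. You could then mistake a cell response to stiffness for a response to the base.

For the phosphate group, pipette 40 µL of 0.87 M K₂HPO₄ into 160 µL of 37.5% (w/v) aqueous Collagel. A white precipitate will appear. Mix well for 30 s or longer, and do not move on until the liquid is clear. Cross-linking while that solid remains may be what softens the gels, although this is unproven.

Next, add 200 µL of 7% (w/v) oligomer in DMF, shake for 5 s and leave the gel to set in a flat-bottomed vial. Dry it for two days in room air and one day at 600 mbar, then wash it for three days in phosphate-buffered saline.

This gives stiffness comparable to your NMPO gels. Cast those as usual, and compare attachment against the premixed phosphate set.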